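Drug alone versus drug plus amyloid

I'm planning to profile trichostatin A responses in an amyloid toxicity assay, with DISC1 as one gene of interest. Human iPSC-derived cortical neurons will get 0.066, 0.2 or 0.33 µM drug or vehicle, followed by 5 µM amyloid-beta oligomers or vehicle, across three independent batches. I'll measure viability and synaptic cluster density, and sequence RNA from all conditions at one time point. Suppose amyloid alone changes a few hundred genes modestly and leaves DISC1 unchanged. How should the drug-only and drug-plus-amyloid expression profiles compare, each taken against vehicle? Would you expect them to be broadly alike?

Let's put the two effects on the same scale. Trichostatin A inhibits histone deacetylases at low nanomolar concentrations, so at 66–330 nM we expect thousands of genes to move, many strongly. Amyloid alone moves a few hundred modestly. For the profiles to diverge broadly, something must disable the drug or greatly alter the cells' response.

Could the materials do that? Amyloid is in roughly 15- to 75-fold molar excess, but it would have to sequester most of the drug, and we have no reason to expect such tight binding, especially with the drug entering cells first. The drug's hydroxamate binds metals, but there is too little to appreciably strip the medium. Plastic, coatings and albumin may take up some drug or peptide, but these are shared across wells. DMSO, peptide solvent and medium changes can stress neurons, which matched vehicles and handling account for. Viability reagents and synaptic stains won't affect RNA from separate wells. Washing could remove dying neurons, particularly at the top dose, but broad distortion would need substantial extra death in the combination, which our viability readings would show.

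What about the cells themselves? Reprogramming erases many age-related epigenetic marks, so DISC1 might respond differently than in an elderly brain. However, these neurons retain the drug's targets, and both arms share the same starting chromatin. That limits extrapolation to patients without undermining this comparison.

So yes, we should expect broadly alike profiles at each matched dose, dominated by trichostatin A, with samples separating mainly by dose and only slightly by amyloid. Any drug-induced change in DISC1 will probably be similar in both arms. That resemblance is compatible with protection of viability or synapses, and we can find the smaller set of amyloid-dependent responses by testing the drug-by-amyloid interaction directly.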